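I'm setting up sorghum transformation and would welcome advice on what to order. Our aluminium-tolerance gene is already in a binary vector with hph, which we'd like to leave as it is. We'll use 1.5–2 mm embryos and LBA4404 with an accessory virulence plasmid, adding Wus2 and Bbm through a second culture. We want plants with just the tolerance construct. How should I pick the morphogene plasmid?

Start from where each gene ends up: the plants you want come from cells that never get the helper genes. Help received second-hand is limited by how much the donor cell makes, so a cassette with an excellent record inside regenerating cells can still be a poor donor.

For you, that means WUS protein has to stimulate tolerance-only cells from next door. If you order on reputation, you may well get Axig1:Wus2, a weak, auxin-inducible cassette from single-vector systems. Used your way it can produce no transgenic plants despite good DNA delivery, probably for lack of WUS, and you might conclude that your genotype won't transform.

Read the plasmid map, and look at what sits directly upstream of Wus2. You want a strong promoter there, and maize PLTP is the one I'd use. Bbm should have it too, but don't be reassured by PLTP on Bbm alone. Suspend each culture at OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, then add one volume of the PLTP:Wus2 culture to nine of your tolerance culture.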